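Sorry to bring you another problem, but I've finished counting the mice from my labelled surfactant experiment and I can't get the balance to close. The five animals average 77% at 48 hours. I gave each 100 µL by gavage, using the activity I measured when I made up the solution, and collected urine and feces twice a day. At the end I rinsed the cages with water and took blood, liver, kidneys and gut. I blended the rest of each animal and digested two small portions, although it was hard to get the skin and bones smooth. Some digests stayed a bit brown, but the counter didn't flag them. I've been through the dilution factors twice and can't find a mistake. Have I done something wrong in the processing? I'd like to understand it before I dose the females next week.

Your processing may explain some of it, but I would first suspect label left on the cages. These are the causes I would check, in order:

- Mouse urine dries on cage surfaces, and water alone can leave surfactant behind. Dismantle the cages, scrub with 50% ethanol and count successive washes.
- The dose may have been low, since surfactants foam and stick to containers. Deliver three mock 100 µL doses through the same syringe and needle, and compare their counts with your original assay. For the females, do this on dosing day and weigh each syringe before and after.
- The carcass may be undercounted, because lumps sample poorly and brown digests can quench without a flag. Spike existing vials with a known activity and digest five or six more portions. Low spike recovery calls for bleaching with 30% hydrogen peroxide before adding cocktail, while scattered replicates call for dissolving all the remaining carcass.
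- Label may have been exhaled as carbon dioxide. This becomes my first choice if the carbon-14 is in a readily oxidized fatty chain.

You can do the first three checks this week without new animals, and they may rescue the male data. If the gap remains, or the label position is vulnerable, run two females with sodium hydroxide traps on the cage exhaust before dosing the rest.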